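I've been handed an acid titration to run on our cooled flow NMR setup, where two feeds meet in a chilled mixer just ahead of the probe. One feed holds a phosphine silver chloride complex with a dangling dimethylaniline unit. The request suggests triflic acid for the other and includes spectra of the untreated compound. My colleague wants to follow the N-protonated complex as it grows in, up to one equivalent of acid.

Chilled mixing won't be enough, because with triflate, AgCl can still drop out and leave me titrating toward phosphonium. I'll feed HCl instead, up to one equivalent, since its chloride apparently keeps silver on phosphorus as a dichloroargentate zwitterion.

I'll hold the whole path near −70 °C. If the new proton-decoupled phosphorus peak lacks structure, I'll try −60 and −50 °C to bring out the silver splitting. Anything warmer could decompose it. Those temperatures are known for one ligand only, so I'll stop the flow and watch whether the signal lasts.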